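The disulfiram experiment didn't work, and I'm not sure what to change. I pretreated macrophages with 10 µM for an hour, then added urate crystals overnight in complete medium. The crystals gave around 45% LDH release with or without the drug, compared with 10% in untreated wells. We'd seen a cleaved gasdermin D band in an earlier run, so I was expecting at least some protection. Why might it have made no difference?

Most likely, the crystals killed the cells without needing gasdermin D. Urate crystals activate NLRP3 and trigger its cleavage, but they also damage lysosomes and membranes, and even knockout macrophages still die. Your band and the lack of protection are therefore compatible.

In order of likelihood, I'd consider:

1. Death is independent of gasdermin D. Compare with 1 to 10 µM MCC950, measuring both IL-1β and LDH. If IL-1β falls but LDH doesn't, the inflammasome is active but isn't driving lysis.
2. Overnight exposure hid early protection. Sample at two, four and six hours, using roughly 100 to 250 µg/ml crystals.
3. Too little active drug remained. Disulfiram is unstable in serum, so use fresh stock at 10 to 30 µM in low-serum medium and leave it on throughout. Include drug-only wells, as it can be toxic.

The quickest check is one plate of LPS-primed cells comparing crystals with nigericin (10 µM for an hour), each with vehicle, disulfiram or MCC950. If disulfiram protects only against nigericin, the drug works and the crystals probably bypass gasdermin D. If it protects against neither, fix the dosing first.

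For a firm conclusion, use gasdermin D knockout cells, since disulfiram has other targets.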